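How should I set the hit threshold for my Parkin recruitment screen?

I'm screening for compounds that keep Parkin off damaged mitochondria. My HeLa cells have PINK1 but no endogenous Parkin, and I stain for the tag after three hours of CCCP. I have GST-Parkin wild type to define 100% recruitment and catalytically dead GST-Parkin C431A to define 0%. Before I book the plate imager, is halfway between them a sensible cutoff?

Change your zero first, because GST-C431A should also accumulate on depolarized mitochondria. Parkin ordinarily builds its own docking sites by depositing ubiquitin for PINK1 to phosphorylate, so the dead enzyme recruits poorly with GFP or HA. GST, however, dimerizes. Each molecule that finds scarce phospho-ubiquitin probably brings a partner along and may grip more tightly, bypassing that feedback. Your window would shrink, and you could miss compounds that block catalysis.

1. Move both constructs to HA or monomeric GFP.
2. Pilot wild type and C431A with the old and new tags, using CCCP and vehicle. Wild type alone cannot reveal the difference.
3. Include GST-C431A/A320R. It binds phospho-ubiquitin poorly and should lose the rescued recruitment.
4. Score over 100 cells per condition in each of three experiments.

Then calculate percent recruitment as 100 × (sample − C431A)/(wild type − C431A), using the newly tagged, CCCP-treated controls, and choose a cutoff from their scatter. Keep the pilot, since the evidence for this effect comes from overexpression in one cell line.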